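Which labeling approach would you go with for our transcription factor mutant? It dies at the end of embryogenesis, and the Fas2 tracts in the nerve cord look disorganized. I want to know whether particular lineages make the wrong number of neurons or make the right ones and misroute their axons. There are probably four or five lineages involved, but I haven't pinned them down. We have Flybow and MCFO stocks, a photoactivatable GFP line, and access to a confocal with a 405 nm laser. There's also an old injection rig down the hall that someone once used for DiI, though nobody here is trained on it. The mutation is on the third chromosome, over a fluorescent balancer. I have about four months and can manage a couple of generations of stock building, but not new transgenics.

I'd go with DiI, provided you can get a few days' training in a lab that does it. Labeling one neuroectodermal cell gives its whole lineage, including axons, and needs neither stock building nor advance knowledge of the affected lineages. Flp methods often miss firstborn neurons, confounding your counts, because recombination seems to follow delamination and often the neuroblast's first division.

Test the rig now and allow a month to practice on wild type. Label single cells at about stage 7 with DiI in vegetable oil, image at stage 16 to early 17, and genotype by the balancer, checking that it's scorable by then. Compare with siblings and the published Bossing and Schmidt lineages, aiming for about ten clones per lineage and genotype.

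Only a quarter of embryos will be mutant, so narrow your targets first by staining for Eve, Eagle, Engrailed and Hb9 alongside Fas2. Those counts may answer part of the question, although marker loss can also mean changed fate.

Start MCFO crosses now as a fallback, and switch if you have no clean fills by week six. Check the insertions, because the usual cassettes are on the third chromosome and would need recombining with your mutation. Second-chromosome Flybow may be quicker to build, though dimmer. Either suits axon tracing better than absolute counts. With Flybow, shock separate cohorts at stages 5 to 8 and stage 11, since an early shock alone undersamples late-delaminating lineages. With MCFO, compare both timings to see whether the same holds. I'd skip photoactivatable GFP, since single-cell activation at 405 nm is difficult and the signal dilutes.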